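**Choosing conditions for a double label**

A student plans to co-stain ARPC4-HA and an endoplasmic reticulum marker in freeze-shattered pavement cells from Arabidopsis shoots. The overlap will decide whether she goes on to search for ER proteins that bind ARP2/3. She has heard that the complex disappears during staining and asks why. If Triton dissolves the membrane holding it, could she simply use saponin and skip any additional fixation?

Her explanation is only a possibility. Bench experience shows that the complex is lost in detergent solutions unless cells are pre-fixed with the crosslinker MBS, but it does not establish how MBS holds it or whether saponin would make that unnecessary. Reasoning from detergent strength is a poor guide here, since the same complex resists 1% Triton in crude microsomes. Washout could make her abandon the ER for the wrong reason, so she should choose MBS.

The shoots first spend 20 minutes at room temperature in 400 µM MBS, diluted just beforehand from dry DMSO. The buffer is 100 mM PIPES, 10 mM EGTA, 4 mM MgCl₂ and 0.05% Triton, pH 6.9, without Tris, glycine or thiols. An hour in that buffer with 200 µM MBS, 2% fresh formaldehyde and 0.5% glutaraldehyde follows. The tissue is then washed, shattered, permeabilized for an hour in PBS with 0.1% Triton, and stained.

She should set background with untagged shoots and base her decision on overlap in cracked pavement cells prepared this way.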